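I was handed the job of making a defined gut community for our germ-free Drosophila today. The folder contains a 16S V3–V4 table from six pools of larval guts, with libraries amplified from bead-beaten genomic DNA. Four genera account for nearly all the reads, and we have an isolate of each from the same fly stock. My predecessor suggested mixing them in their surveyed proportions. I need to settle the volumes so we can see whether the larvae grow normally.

The usual approach is to turn read shares into cell shares, and its weakness is that reads may track cell numbers poorly. That is a particular worry with reverse-transcribed RNA. Ribosome content varies between taxa and growth states, so one member can look much too abundant, and the resulting mixture can be worse for larvae than sterility.

These libraries came from genomic DNA, however, so rRNA content has not weighted the reads. I can use the table as suggested.

I'll divide each genus's mean abundance by the sum for the four. As they cover nearly all the reads, rescaling will barely raise the leader. Then I'll grow them apart, match their viable densities in nutrient-free buffer, and pipette those fractions, taking the total dose from plate counts of the stock's used food.

Dead cells and gene copy number still affect DNA, and labs have had mixed results, so the routine check stays. I'll compare survival and weight, vial by vial, with germ-free and natural-community controls, and culture some survivors' guts. I can start the cultures tomorrow.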